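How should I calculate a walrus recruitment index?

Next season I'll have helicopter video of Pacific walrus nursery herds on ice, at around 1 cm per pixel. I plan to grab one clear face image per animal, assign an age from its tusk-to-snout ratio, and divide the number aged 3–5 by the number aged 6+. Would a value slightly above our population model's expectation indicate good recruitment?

A quick index from those grabs could show good recruitment where there is nothing unusual. Something like three in ten animals first scored 3–5 move to 6+ on an equally good or better frame, though that fraction is far from precise. Animals first scored 6+ generally stay put. Each older animal scored too young both enlarges your numerator and shrinks your denominator. The likely culprit is unnoticed tilt, which makes tusks look short.

Keep your broad groups. With 0–2, 3–5 and 6+, frames disagree for only about one animal in twenty, against a third with eight classes. Unfortunately, the remaining disagreement bears directly on your index.

For each walrus, scroll through many frames, choose the view most perpendicular to the tusks, and measure tusk and snout there. Do this even when the first image looks fine, because a better one turns up about half the time. Then calculate the index from those assignments.

For any herd where only stills are available, state that the index probably runs high, and don't call a small excess strong recruitment.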